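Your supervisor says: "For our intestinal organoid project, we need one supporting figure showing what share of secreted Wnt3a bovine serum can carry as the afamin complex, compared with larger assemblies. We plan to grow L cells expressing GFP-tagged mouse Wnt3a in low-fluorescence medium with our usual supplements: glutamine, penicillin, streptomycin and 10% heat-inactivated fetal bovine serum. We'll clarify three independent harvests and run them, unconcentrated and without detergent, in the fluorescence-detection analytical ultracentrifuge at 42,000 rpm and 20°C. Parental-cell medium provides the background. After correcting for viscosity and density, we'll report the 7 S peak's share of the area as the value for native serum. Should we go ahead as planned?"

I first need to know whether the run can see both populations. At 42,000 rpm, a 7 S complex moves about 3 mm an hour, and even a 100 S assembly takes around fifteen minutes to cross the column, so ordinary early scans should catch the relevant sizes. A few milligrams per millilitre of serum protein should shift sedimentation only slightly. Albumin-bound pigments fluoresce, but they run near 4 to 5 S and the parental medium accounts for them. Omitting concentration and detergent avoids two obvious ways of redistributing Wnt.

Then I consider the supply of carrier. From memory, serum contains tens of micrograms of afamin per millilitre, which would give some tens of nanomolar at 10%, against perhaps a few nanomolar Wnt3a. That is a reasonable excess, provided the afamin is competent to bind. The share will still belong to these culture conditions, since carrier binding competes with self-association and uptake into lipoproteins.

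However, this serum has been heat-inactivated, typically for thirty minutes at 56°C, while the number is to be reported for native serum. Afamin belongs to the albumin family, and albumin begins to change conformation around that temperature. Half an hour is ample for a marginally stable protein to unfold or aggregate, and heating can also alter lipoproteins and create larger particles that might take up lipidated Wnt. I do not know how much bovine afamin survives, so the effect could be small, but it acts directly on both populations being compared. The routine success of Wnt medium made with heated serum shows only that enough active Wnt remains. Three harvests would reproduce any bias, and neither background subtraction nor viscosity correction would remove it.

I would not go ahead quite as planned, because there is a real risk of reporting an effect of heating as a property of native serum, and avoiding it costs almost nothing. I would grow both the expressing and parental cells in serum that has not been heat-inactivated, keep the rest of the protocol, and label the result as the share in 10% serum.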